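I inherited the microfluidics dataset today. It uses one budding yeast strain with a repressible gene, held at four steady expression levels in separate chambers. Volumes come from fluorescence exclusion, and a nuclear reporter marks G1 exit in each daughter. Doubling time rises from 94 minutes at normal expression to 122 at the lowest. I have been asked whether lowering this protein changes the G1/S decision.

Those precise volumes are tempting, but log gain is growth rate multiplied by G1 length. Slowing alone should leave size-matched timing nearly unchanged while removing almost a quarter of that gain. I could mistake this for weakened inhibition, or overlook a delay.

So I need minutes. I'll group daughters into shared birth-volume bins, subtract the normal-expression median duration from each repressed median, and average across bins.

Whether repression acts like poorer food is an assumption. I'll check that control timing stays put on carbon sources giving similar doubling times.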